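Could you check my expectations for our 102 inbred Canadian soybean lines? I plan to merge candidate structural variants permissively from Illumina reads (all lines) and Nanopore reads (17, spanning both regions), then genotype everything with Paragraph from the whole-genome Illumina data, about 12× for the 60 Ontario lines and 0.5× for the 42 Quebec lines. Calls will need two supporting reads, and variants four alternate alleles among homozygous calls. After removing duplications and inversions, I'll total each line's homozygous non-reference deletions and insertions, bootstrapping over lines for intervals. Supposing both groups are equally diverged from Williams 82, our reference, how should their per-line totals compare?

A non-reference allele reaches a line's total only if it enters the candidate set, is covered by reads in that line, receives a homozygous call and survives filtering. At discovery, the shallow Quebec data will miss many variants. Nanopore lines from both regions and shared ancestry soften this loss, though Quebec-specific variants will be underrepresented. Permissive merging also admits false candidates, but genotyping and the allele filter should remove many, and scattered errors alone would be unlikely to create a severalfold regional difference.

The major loss comes at the two-read requirement. At 12×, nearly every accessible variant has enough informative reads. At 0.5×, a rough Poisson calculation gives a 61% chance of no reads at a breakpoint, 30% of one and only 9% of two or more. Counting reads from both ends of a long insertion might raise that last figure to roughly a quarter, while repeats and the need for adequate overlap lower it. Most true Quebec variants therefore become missing or uncertain calls and add nothing to the sum. Inbreeding does not help, because homozygous alleles still need reads.

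Requiring four alternate alleles then means finding at least two homozygous lines. Variants shared with Ontario pass readily, whereas uncommon Quebec variants often disappear. Bootstrapping over lines preserves all of this bias, since every Quebec line has the same handicap, and may put narrow intervals around it.

Despite equal divergence, Quebec totals should come out far lower, roughly a tenth of Ontario's with severalfold uncertainty, and with clearly separated intervals. That gap would reflect depth, which is completely confounded with region. A fair comparison needs deeper Quebec sequencing, or Ontario reads downsampled to 0.5× before discovery and genotyping. The non-reference fraction among successfully called sites is also more informative than raw totals, although it should be checked at matched depth.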